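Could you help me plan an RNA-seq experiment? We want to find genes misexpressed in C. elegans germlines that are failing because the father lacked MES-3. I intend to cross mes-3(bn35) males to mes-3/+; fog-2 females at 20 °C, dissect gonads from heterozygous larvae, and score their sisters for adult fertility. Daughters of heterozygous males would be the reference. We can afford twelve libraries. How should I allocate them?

Secure the sterility before paying for libraries. It is established with mes-3/+; fem-2(ts) mothers, where about three in four heterozygous daughters of homozygous fathers become sterile. Both maternal mutations are reported to be necessary, and fog-2 is an unproven replacement. You could end up sequencing healthy gonads and crediting zygotic MES-3 for a short gene list.

Keep mes-3(bn35)/hT2-GFP; fem-2(b245ts) at 15 °C. Move L4 hermaphrodites to 24 °C and collect their feminized, GFP-positive daughters for mating. From the cool stock, take first-generation GFP-negative males as test fathers and GFP-positive males as reference fathers. Grow the broods at 15 °C and dissect GFP-positive hermaphrodite larvae.

Let some sisters from every batch mature, and submit that batch only if sterility is high with test fathers and low with reference fathers. Describe expression differences as consequences of paternal MES-3 loss, since missing sperm H3K27me3 is the probable route but remains unconfirmed.

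Spend the twelve libraries on six independent rounds of this fem-2 cross, each supplying one test sample and one reference sample.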